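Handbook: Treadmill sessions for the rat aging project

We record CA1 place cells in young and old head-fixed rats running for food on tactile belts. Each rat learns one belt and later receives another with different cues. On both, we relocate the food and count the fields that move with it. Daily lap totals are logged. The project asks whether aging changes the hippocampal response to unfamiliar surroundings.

Always test the second belt again after equal training.

1. Complete first-belt measurements before switching, because the original state may not return.
2. Relocate the food on first exposure and after matching lap totals. In mice, second environments can remain mostly goal-coded once familiar, so the early test alone confuses novelty with order.
3. Within each age group, attribute to novelty only what fades toward baseline, because a lasting bias points to history.
4. Pilot this locally, because the mouse evidence is scant, labs report conflicting outcomes, and rats may differ.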